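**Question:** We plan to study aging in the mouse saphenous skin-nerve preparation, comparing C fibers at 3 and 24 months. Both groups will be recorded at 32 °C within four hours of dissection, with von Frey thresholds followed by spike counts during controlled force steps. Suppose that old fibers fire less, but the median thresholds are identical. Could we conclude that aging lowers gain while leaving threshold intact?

**Best answer:** Rundown is the usual objection to reduced firing, but your shared recording window makes it an unlikely explanation.

My concern is that you would be contrasting a change on a fine scale with no change on a coarse one. Whenever values are rounded into wide bins, they can move a long way without changing the reading. An effect on two properties can then seem confined to the one that was measured better.

Your spike counts are the fine scale. Neighboring filaments differ about 1.5- to 2.5-fold, and every threshold is rounded up to one of them. With filaments of 4 and 6.8 mN, fibers with thresholds of 4.2 and 6.5 mN both score 6.8. Medians tie easily, and hand application adds noise. You could therefore blame gain for spikes lost because old fibers need more force to start. All you could report is that firing fell and filaments detected no change, leaving threshold unresolved.

To go further, measure the force at the first spike during a continuous, feedback-controlled ramp. This is probably more sensitive, although the evidence is indirect. Place the probe on the most sensitive spot, start with 0 to 100 mN over 10 seconds, and after piloting use the same rate and tip at both ages. Report the old-to-young threshold ratio with a confidence interval, and call threshold intact only if that interval excludes a meaningful shift.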